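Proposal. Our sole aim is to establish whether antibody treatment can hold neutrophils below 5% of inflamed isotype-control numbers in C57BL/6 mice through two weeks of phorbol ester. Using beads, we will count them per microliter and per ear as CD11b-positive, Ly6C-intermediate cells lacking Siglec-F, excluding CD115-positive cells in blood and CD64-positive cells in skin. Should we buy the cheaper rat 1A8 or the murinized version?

Review. Epitope masking is the familiar objection, but your gates make no use of Ly6G.

Eliminating one cell type can be accompanied by expansion of another, which confuses any outcome that both influence. Murinized 1A8 can increase blood and skin monocytes, for undetermined reasons, and a study of skin thickening would then need repeating with a regimen that leaves them unchanged.

You, however, are attributing no phenotype. Your outcome is the neutrophil number itself. Extra monocytes may well appear, but they fall outside your gate and enter no denominator, so they cannot falsify your answer.

Buy the murinized antibody, since the rat version can deplete poorly in this strain and with prolonged dosing. Give 200 μg doses, sample blood a day after each and just before the next, and count ears at the endpoint. One regimen is enough.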